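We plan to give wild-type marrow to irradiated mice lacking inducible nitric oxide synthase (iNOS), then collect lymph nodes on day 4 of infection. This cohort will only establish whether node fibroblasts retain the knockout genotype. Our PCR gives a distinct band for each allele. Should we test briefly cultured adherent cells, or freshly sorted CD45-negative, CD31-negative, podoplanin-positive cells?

People often fear mistaking a failed PCR for a knockout, but your separate bands prevent that.

Your hosts may lose more than the activity you targeted, and such extra losses mislead whenever they feed into the readout. Irradiated iNOS knockouts, unlike intact ones, can fail to trap lymphocytes in inflamed nodes, which makes T cell expansion appear reduced.

That may well happen in your animals. However, you are asking about fibroblast DNA, which stays the same however many lymphocytes arrive, so swelling controls would add nothing.

Choose sorting, since adherent cultures can carry donor macrophages that contribute a wild-type band. Check sort purity as usual, and genotype the fibroblasts whether the nodes are large or small.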